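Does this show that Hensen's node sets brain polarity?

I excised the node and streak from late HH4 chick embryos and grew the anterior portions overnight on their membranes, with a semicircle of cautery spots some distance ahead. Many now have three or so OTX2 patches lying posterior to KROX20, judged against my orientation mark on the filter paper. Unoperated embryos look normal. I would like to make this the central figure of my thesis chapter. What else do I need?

You first need to exclude tissue movement. When the midline gap stays open under loose confinement, the two neural halves run into each other and bulge backwards, carrying OTX2 behind KROX20. That says nothing about who sets polarity.

Repeat with the cut edges pressed into contact and a full ring of membrane burns close to the explant, made at about 250°C. Your distant semicircle allows spreading. With both changes, expect healing and normal order. How reliably this works has not been measured, so check by time-lapse, adjusting the ring to keep the gap shut without scorching tissue.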